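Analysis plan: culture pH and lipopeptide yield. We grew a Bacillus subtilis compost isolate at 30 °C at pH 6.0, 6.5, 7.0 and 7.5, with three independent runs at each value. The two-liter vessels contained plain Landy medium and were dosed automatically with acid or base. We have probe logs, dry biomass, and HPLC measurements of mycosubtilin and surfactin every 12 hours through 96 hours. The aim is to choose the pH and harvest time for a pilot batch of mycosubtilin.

A titer reflects both the culture's pH and whatever was added to hold it there. This matters in shake flasks that use MES for the low values and MOPS for the higher ones. At 100 mM, MES can cut B. subtilis lipopeptide production severalfold and make low pH look falsely poor, so such screens are better run with MOPS alone.

Our vessels held pH by automatic titration and contained neither buffer. There is no buffer effect to separate out, and we will compare the set points directly.

1. We will check the probe logs to confirm that each run stayed at its set point, and report any excursions.

2. We will plot biomass and both products against time for every vessel. The full curves are needed because surfactin can accumulate after 48 hours, while mycosubtilin can peak and decline. A titer still rising at 96 hours will be reported as not having reached its maximum.

3. We will calculate specific productivity for each interval as the change in titer divided by the mean dry biomass concentration and the elapsed hours. We will allow for dilution if the added acid or base changed the volume appreciably.

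4. We will calculate the ratio of mycosubtilin to surfactin at each candidate harvest time.

5. We will compare peak mycosubtilin titers by one-way analysis of variance, checking the residuals and reporting Tukey confidence intervals for the differences. Each independent run counts as one replicate.

6. We will select pH and harvest time together, giving priority to mycosubtilin titer and using productivity and product ratio to settle close results.

If production is reproducibly low at pH 6.0, we will report that this set point suits the isolate poorly under these conditions. No additional buffer comparison is needed before the pilot batch.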